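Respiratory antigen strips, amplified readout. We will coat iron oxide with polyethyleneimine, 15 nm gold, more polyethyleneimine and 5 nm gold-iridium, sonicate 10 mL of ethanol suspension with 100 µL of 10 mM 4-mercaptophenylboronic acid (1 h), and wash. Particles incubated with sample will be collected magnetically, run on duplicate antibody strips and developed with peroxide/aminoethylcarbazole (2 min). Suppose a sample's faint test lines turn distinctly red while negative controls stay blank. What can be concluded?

The iron oxide core allows magnetic collection, and the boronic acid binds sugars on glycosylated targets. Antibodies at the test line supply specificity by retaining particles that carry their antigen. There, the gold-iridium acts as a peroxidase mimic, using peroxide to oxidise aminoethylcarbazole to an insoluble red product. Each particle turns over many substrate molecules, so a barely visible deposit can become an obvious line.

Mercaptophenylboronic acid attaches through its thiol, which could occupy some of the metal sites needed for catalysis. The coating step supplies 1 µmol, or about 0.1 mM, so some coverage of those sites is plausible. To affect this reading, however, it would have to leave too little activity to develop the line, and the coated particles have produced distinct colour within two minutes. Any blocking would weaken the signal and could not create a positive. The sample and controls also use the same particles, so it cannot explain the difference between them.

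The blank negative controls show that nonspecific particle retention and spontaneous substrate oxidation are not producing visible lines under these conditions. Agreement between duplicates, with colour developing where faint lines were already present, supports antigen-dependent capture.

The sample can be reported as positive for the antigens corresponding to those test lines. The finished particles retain enough catalytic activity for the amplification step to turn a weak signal into a clear visual result.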